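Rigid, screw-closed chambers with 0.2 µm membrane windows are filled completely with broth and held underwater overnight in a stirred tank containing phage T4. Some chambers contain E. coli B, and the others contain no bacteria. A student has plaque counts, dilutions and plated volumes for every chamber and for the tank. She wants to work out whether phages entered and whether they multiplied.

Divide each chamber's titre by the tank's titre, and read the ratio at face value. The justification follows from how the counts arise.

Plating v mL at dilution d from a suspension of concentration C gives about n = C × v × d plaques. Hence C = n/(v × d), and recovery is R = C(chamber)/C(tank).

Without bacteria, diffusion moves phages inward until the concentrations match, so R approaches one. Diffusion alone cannot concentrate them further. With hosts, infection adds new particles, so R well above one indicates multiplication.

This reasoning assumes that the compartment keeps its liquid. The assumption fails in a loosely lidded filter plate resting on a sample, where liquid may evaporate or drain towards the lower reservoir level. Recovery then drops, and each well needs adhesive PCR film.

These chambers, however, are closed, full and submerged. They have no surface exposed to air and no liquid standing above the tank level. The student needs no extra film or volume correction, and can report R with its spread across replicates.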